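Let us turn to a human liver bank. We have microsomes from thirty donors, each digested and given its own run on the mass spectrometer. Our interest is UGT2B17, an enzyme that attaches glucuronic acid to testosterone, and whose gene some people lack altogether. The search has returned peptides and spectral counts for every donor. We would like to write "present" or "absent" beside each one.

What catches a specialist's eye is that UGT2B17 has a very close relative, UGT2B15, in those same microsomes. In such families, even donors without the gene can show several supposedly unique peptides. Misassignment and carryover are possible explanations, though neither is proven. Accept two peptides, and you may call everyone positive. Demand zero, and you may call nobody negative.

So discard every shared peptide and map the remainder onto the mature protein. Pool the donors to find all residues ever covered, and ask what percentage of those each donor covers. Now plot that against the mean count of the same peptides.

You hope for two clouds. Donors with strong signal nearly everywhere have the enzyme. Donors with faint, scattered signal probably lack it, even if their coverage approaches half. Draw your boundary in your own gap, and leave stragglers unresolved. Repeat with UGT2B7, which everyone should have. If it falls too, suspect the run.

Finally, genotype some donors from each cloud. This approach has had little validation, and spectra cannot distinguish deletion from very low expression.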